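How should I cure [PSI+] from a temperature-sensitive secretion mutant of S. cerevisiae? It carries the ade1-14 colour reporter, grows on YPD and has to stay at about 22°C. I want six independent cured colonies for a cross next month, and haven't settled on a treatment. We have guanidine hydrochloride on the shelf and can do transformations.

**Best answer:** If you go the chemical route, you need a compound to disable one protein while sparing everything else that your result requires. Inhibitors often disturb a second process, and the outcome blends the two. In neurons, some calcium channel blockers also shrink the voltage spike that opens other channels, so the lost calcium probably exaggerates their target's share.

Your target is Hsp104, but curing also requires cell division. Any separate brake on growth could leave you with nothing to pick, and a mistaken belief that your mutant needs Hsp104.

Guanidine has such an effect, for reasons still unsettled. The usual 3 mM barely troubles wild type at 30°C, yet can stop colonies forming at 22°C, especially from diluted cells.

Spot dilutions of mutant and wild type on 0, 0.5, 1, 2 and 3 mM at 22°C. Passage through single colonies on the highest dose that reliably yields them, then score curing on drug-free medium against an untreated control. If no dose allows both growth and curing, overexpress Hsp104 transiently instead.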